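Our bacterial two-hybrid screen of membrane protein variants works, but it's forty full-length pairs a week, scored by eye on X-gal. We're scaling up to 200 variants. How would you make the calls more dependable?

I'd replace scoring by eye with β-galactosidase assays in 96-well plates. Grow three independent cotransformants per variant overnight at 30 °C in deep-well blocks, with antibiotics and 0.5 mM IPTG. Read OD600, permeabilise, add ONPG and follow A420 for 30 to 60 minutes, then divide the linear slope by cell density. Two hundred variants fit on about eight plates.

Put the wild-type pair, the zipper positive and an unrelated membrane protein on every plate. That last control gives a more realistic background than empty vectors. Express results as a percentage of wild type after subtracting background, and scatter replicates across plates.

Run your existing forty pairs on two separate days first, and use their spread to fix thresholds for retained, reduced and lost binding. Retest hits and borderline calls from fresh transformations.

The main false hit will be a variant that is unstable or poorly inserted. Test every loss against a second partner that binds elsewhere, or blot for the fusion, and confirm important ones with the tags swapped. Full-length pairs can also hide a binding defect, though how often is unclear. If a transmembrane variant has a phenotype but scores as retained, check recruitment in native cells and retest against just the partner's targeting segment, provided that is stable and localises alone.

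Without a plate reader, spot equal densities onto one batch of X-gal plates, photograph at a fixed time and measure colour in Fiji. That separates strong from dead reliably, though intermediate variants will still need tube assays.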